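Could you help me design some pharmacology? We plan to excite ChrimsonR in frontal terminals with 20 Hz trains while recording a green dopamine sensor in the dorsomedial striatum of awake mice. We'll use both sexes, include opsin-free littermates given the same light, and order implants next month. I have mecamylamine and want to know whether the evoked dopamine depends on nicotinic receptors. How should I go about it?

Most people would ask first about light artefacts, but your opsin-free littermates will expose those. I'd think harder about judging a blocker against a powerful artificial stimulus. When a test supplies far more than a response needs, much of the machinery can be lost before the response shrinks. Membrane biochemists meet this with cold detergent, a test so forgiving that weakly and firmly attached proteins both stay in their lipid patches, and a weakened attachment looks normal.

Your light trains may be similarly forgiving, releasing plenty of dopamine through whichever receptors escape the drug. That explanation is untested, but the trouble is real. Intraperitoneal mecamylamine at 10 mg/kg cuts visually evoked dopamine by more than half, yet can leave the optogenetic response intact. You could wrongly dismiss the receptors. Peripheral effects limit higher doses, and dimmer light isn't a proven fix.

So order optofluid cannulas, which let you stimulate, record and infuse at one site. Record about 7.5 minutes of baseline, stimulating every 30 seconds. Infuse fresh, filtered mecamylamine, 2 µg/µL in sterile saline, at 0.06 µL/min, and record again after about ten minutes. Give the same mice saline on separate, counterbalanced days, and compare the percentage of the baseline peak remaining. Expect the drug to leave roughly 40%.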